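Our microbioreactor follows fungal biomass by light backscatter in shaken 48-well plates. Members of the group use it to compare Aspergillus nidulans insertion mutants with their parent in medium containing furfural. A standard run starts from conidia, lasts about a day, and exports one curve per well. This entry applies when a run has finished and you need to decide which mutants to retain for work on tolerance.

1. Retain every mutant until it has also been tested on agar. Like optical density, a short backscatter run follows early submerged biomass and may overlook impaired hyphal extension. Evidence for such misses is sparse and comes from Neurospora, so compare formats here.
2. Titrate the parent in each format at 0, 15, 30 and 60 mM on one carbon source. Use a moderate and a strong dose, since either may reveal a defect.
3. Spot equal inocula with and without furfural, in independent triplicate beside the parent. Track radii for several days, because growth may start late. Record that delay apart from the subsequent rate.
4. Divide each mutant's treated/untreated rate ratio by the parent's, to correct for general slowness. Values below one suggest sensitivity.
5. Score liquid lag and endpoint inhibition separately, since each can change alone.
6. Keep mutants whose sensitivity reproducibly exceeds parental variation in either format, as neither is known to catch everything.
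7. Complement hits where the defect appeared to confirm the gene, and count germination at four and six hours to identify early effects.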